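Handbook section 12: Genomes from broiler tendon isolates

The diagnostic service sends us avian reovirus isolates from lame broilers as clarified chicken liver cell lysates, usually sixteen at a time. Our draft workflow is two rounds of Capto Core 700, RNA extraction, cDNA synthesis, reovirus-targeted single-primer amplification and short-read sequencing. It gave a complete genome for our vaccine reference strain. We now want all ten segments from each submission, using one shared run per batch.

1. Deplete chicken rRNA from the extracted RNA before reverse transcription. Large host RNA probably passes the resin alongside virions, and amplification is insufficiently selective, typically leaving field isolates only 1–5% viral. Depletion usually lifts this above 50%.
2. To deplete, hybridize DNA probes against chicken 18S, 28S and mitochondrial RNAs, then add RNase H, which cuts the paired RNA.
3. Apply DNase I and clean with beads, so that probes stay out of the library.
4. Pilot actual submissions before pooling, because yields vary and a culture-adapted reference can look good without depletion.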